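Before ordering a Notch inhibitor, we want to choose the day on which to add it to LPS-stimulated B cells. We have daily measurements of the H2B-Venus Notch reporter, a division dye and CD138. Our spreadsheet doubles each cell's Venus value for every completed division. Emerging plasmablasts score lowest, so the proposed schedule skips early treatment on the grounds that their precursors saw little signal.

1. Keep early treatment in the pilot. Doubling corrects only dilution, and low scores cannot establish weak past signaling.
2. Split one generation by CD138. Expect more Venus-low cells among the more differentiated, despite identical division counts.
3. Assay Hes1 in fresh bright and dim marginal zone cells. Roughly half are dim yet Hes1-high, and these seem more poised to become plasmablasts.
4. Choose the day by testing staggered additions against vehicle and counting plasmablasts. The reporter evidence is correlative and cannot tell you when Notch matters.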